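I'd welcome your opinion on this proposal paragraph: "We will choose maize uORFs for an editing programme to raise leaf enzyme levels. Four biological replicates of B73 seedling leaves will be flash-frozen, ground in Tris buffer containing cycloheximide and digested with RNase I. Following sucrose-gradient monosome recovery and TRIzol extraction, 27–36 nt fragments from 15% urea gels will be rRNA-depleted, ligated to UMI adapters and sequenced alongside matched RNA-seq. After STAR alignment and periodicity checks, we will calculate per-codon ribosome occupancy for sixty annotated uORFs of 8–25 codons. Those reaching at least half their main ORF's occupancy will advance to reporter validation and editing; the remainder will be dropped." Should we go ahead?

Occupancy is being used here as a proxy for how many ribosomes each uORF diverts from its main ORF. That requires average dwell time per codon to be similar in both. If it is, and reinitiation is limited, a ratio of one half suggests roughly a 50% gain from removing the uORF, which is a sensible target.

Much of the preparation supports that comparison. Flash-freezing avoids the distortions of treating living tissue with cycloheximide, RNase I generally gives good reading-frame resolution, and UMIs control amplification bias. One assumption remains unchecked, which is that the 27–36 nt window captures the same fraction of ribosomes on each ORF. It excludes the roughly 21–25 nt footprints of ribosomes with vacant A-sites. What would unequal capture do? Purely for illustration, recovering 60% on a uORF and 90% on its main ORF would turn a true ratio of 0.6 into 0.4, and that candidate would never reach a reporter.

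General principles do not establish whether capture differs, or in which direction. The evidence comes from limited experimental findings in plant libraries, where short footprints survive cycloheximide lysis and can be overrepresented near start codons. Less well established is a similar excess at stop codons and in 5′ leaders. These regions cover most of a very short uORF but little of a main ORF, so the proposed ratio is probably an underestimate. Findings vary among laboratories, and the shortfall may be minor, but the planned libraries could never reveal its size.

The work should proceed with a gel cut of about 20–38 nt. Check the short class for periodicity and measure its contribution to each uORF and main ORF, then decide which candidates advance from the combined occupancy.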